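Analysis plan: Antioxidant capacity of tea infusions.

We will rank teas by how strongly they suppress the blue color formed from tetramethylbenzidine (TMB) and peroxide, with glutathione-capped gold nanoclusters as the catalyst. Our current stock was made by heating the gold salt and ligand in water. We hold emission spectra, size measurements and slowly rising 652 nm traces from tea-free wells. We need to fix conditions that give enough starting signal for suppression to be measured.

The natural first move is to use more catalyst or wait longer, but either leaves the main loss untouched. Our stock formed near pH 2, whereas growth at pH 10 should give similarly sized clusters with roughly 30 times the activity. We will therefore adjust a new synthesis to pH 10 with NaOH before its 24 hours at 70 °C, while keeping assay wells near pH 3. Because support for this gain is limited, we will verify it from blank-corrected initial rates at equal gold before ranking any teas.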